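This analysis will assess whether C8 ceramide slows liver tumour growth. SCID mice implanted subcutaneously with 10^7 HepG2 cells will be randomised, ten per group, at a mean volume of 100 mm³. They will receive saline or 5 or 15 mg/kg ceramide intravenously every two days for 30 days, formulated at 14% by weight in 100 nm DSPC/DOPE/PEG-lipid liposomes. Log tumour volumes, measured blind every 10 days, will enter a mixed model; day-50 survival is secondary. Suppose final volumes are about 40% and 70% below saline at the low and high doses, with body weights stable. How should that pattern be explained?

The saline comparison leaves the carrier as a possible contributor. At 14% loading, the two doses deliver about 31 and 92 mg/kg of other lipids per injection, so carrier exposure rises in step with ceramide and the dose response alone cannot separate them.

To explain the result, however, those lipids would have to suppress an established tumour by up to 70% without affecting body weight. DSPC, DOPE and PEG-lipid are ordinary carrier components, given here at ordinary amounts, and have little antitumour activity. They could modestly alter macrophage behaviour, but an effect of that size is implausible. Short-chain ceramide, by contrast, enters cell membranes readily and promotes growth arrest and apoptosis. Stable weights also argue against general wasting as the cause.

The pattern is best explained as dose-dependent inhibition of HepG2 tumour growth by liposomal C8 ceramide, without gross toxicity. The mixed model should show progressively shallower log-volume slopes, with final volumes about 0.6 and 0.3 times control. An empty-liposome group matched to the high dose would formalise the attribution but is unlikely to overturn it. Longer survival is plausible, while the cellular mechanism would need tumour tissue measurements.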